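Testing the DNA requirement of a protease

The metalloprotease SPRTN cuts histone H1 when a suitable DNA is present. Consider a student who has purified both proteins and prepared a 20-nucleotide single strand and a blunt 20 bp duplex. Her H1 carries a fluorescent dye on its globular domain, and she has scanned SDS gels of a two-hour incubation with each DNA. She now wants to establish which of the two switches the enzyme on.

She should first move the dye. Short blunt duplexes activate SPRTN mainly to trim about 2 kDa from H1's C-terminus. Trimmed H1 keeps an internal label and can migrate with intact protein, making a real activator appear inert. With a single dye on a cysteine at the C-terminal tip, the same cut carries the fluorescence away in a small peptide. She should remove free dye, run a Tris-Tricine gel with the front retained, and scan the entire lane before staining. Any product accumulating above no-DNA and no-enzyme controls indicates activation, however small that product is.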